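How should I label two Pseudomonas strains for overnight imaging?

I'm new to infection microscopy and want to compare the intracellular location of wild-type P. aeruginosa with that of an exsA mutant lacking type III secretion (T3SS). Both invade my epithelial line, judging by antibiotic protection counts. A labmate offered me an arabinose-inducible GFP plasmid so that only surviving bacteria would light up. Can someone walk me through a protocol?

Accept the plasmid for the mutant only. It does avoid the glowing dead bacteria you get with constitutive GFP, but inducing it can reduce wild-type secretion and cytoplasmic spread. Since the mutant is vacuolar regardless, using it in both tends to hide part of their difference.

1. Give wild type a T3SS-promoter GFP reporter, which needs no inducer and consistently marks cytoplasmic bacteria. Do likewise for any effectorless strain. The exsA mutant cannot turn this promoter on, so it takes the inducible plasmid. This choice matters most.

2. Pilot wild type with each label, comparing the proportion of invaded cells that show spread. Fluorescence, colony counts and host death can all look fine despite altered behavior.

3. Grow four wild-type cultures, covering plasmid present or absent and arabinose present or absent. Stimulate secretion with 2 mM EGTA, precipitate the supernatant proteins and compare them on a gel, loading by culture density. Sharing the inducible label is defensible only when secretion and spread are both intact.

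4. For the main run, infect at a multiplicity of 10.

5. After 3 hours, replace the medium with one containing propidium iodide and 200 µg/mL amikacin.

6. Between 3.5 and 3.75 hours, add one volume of 10% L-arabinose to nine volumes of medium in the mutant wells.

7. Photograph hourly from 4 until 20 hours. Score location only in invaded, propidium iodide-negative cells, and never compare brightness across promoters.

8. Report wild-type findings as applying to T3SS-expressing bacteria, because the reporter undercounts those in vacuoles. For the full distribution, stain parallel fixed wells with inside/outside antibodies.

The evidence is confined to one background and construct, so let your pilot tell you how large the bias is. Its mechanism is unknown, using less arabinose is not a proven remedy, and abundant GFP might affect the mutant too. If you later compare only T3SS-null strains, one label will do.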